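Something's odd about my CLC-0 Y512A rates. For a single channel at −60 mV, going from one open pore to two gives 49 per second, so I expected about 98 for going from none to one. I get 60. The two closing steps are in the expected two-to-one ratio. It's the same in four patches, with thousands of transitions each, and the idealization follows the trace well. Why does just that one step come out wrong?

Most likely, your zero-current level contains two kinds of closure: both fast gates shut independently, and both pores shut together by the slow (common) gate. Although Y512A suppresses inactivation, its slow gate still closes often at −60 mV, sometimes briefly enough to pass for a fast closure. Pooling the two lengthens the mean zero-current dwell. Only the step from none to one suffers, because the other three start from conducting levels.

You expect a mean dwell of 10.2 ms and see 16.7 ms. That would take only one closure in ten averaging 75 ms. Your clean idealization and two-to-one closing ratio argue against missed events.

Fit each patch's zero-current dwells with one and two exponentials. A component near 10 ms plus a slower one would support this explanation, and the fast component's rate is the one to compare with 98 per second. Then remove zero-current events longer than about five fast time constants (50 ms here), including their time and transitions, and recalculate. If the rate stays low or changes much with cutoffs from 40 to 100 ms, fit a scheme with an extra nonconducting state, which works better than a duration cutoff when the components overlap.

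If you instead find a single exponential near 17 ms, the pores may really be coupled in Y512A, each opening more slowly when its neighbour is shut. Before claiming that, repeat at another voltage or external chloride concentration, since similar lifetimes can masquerade as one. C212S, which inactivates much less, is a useful control. Meanwhile, use 49 per second as your per-pore opening rate.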